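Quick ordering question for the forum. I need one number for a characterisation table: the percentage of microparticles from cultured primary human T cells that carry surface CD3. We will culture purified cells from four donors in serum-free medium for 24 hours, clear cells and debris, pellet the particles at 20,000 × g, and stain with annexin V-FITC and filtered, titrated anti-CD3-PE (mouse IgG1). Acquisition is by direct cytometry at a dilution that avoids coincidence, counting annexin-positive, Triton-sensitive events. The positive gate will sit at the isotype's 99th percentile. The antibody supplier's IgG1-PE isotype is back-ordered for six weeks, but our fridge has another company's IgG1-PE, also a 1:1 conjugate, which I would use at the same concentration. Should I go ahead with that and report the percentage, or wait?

A particle will count as CD3-positive whenever its PE fluorescence exceeds the gate, whatever put the PE there. Antibody aggregates could do that, but filtration and the requirement for annexin binding and Triton sensitivity largely exclude them. Coincidence could lend a negative particle its neighbour's signal, but the dilution deals with that. Fc receptor binding and serum vesicles are unlikely to matter with purified T cells in serum-free medium.

That leaves nonspecific sticking and unbound conjugate in the illuminated volume, which the isotype is meant to reproduce. Matching subclass, concentration and PE ratio removes the obvious differences, but does not match the stickiness of the clone or the condition of the preparation. On intact T cells this would hardly matter, because CD3 lies far above background. A microparticle has a tiny fraction of that surface and may carry only a few copies, so the positives are likely to form a shoulder on the negative population. A slightly brighter isotype could then hide many real positives, while a cleaner one could turn background into apparent CD3. Agreement among four donors would not expose this, since all would share the same control.

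Waiting would not resolve it either. The original supplier's isotype is also a different antibody from the anti-CD3, with no guarantee of equal background. The more relevant background is that of the anti-CD3 conjugate itself on particles lacking its target.

The experiment should go ahead now, but with the gate set on microparticles from a CD3-negative source, such as a B cell line, prepared identically and stained with the same anti-CD3-PE at a matched particle concentration. The result should be reported as the percentage of annexin-positive particles with detectable CD3. Confidence is high that waiting six weeks would buy little, although how far the fridge isotype would actually shift the number is unknown.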